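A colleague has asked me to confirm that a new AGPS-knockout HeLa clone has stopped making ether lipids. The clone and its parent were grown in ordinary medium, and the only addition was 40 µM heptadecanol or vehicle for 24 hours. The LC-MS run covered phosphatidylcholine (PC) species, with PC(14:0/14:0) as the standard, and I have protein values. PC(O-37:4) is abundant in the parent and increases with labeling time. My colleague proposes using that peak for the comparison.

Is a PC peak enough here? I would worry if the cells had been given palmitate. That supplement lowers ether PC labeling in wild type, and in beta-oxidation mutants it restores ether phosphatidylethanolamine without restoring ether PC. I would then need PE(O-39:7) to judge recovery.

These dishes received only the label or its vehicle, though. Without added fatty acid, either marker detects a synthesis defect. My colleague's proposal is sound, and I can use the existing run.

I'll work out (PC(O-37:4) area / standard area) × standard amount / mg protein for every sample. Then I'll take away each line's vehicle value from its labeled value and compare clone with parent in arbitrary units. I'll leave odd-chain diacyl PCs out, since cells make those without peroxisomes.

Heptadecanol still needs AGPS to enter ether lipids, so a true knockout should show almost nothing above background. If that is what I find, I'll report that the clone has lost nearly all net incorporation, as expected for a block in ether lipid synthesis.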